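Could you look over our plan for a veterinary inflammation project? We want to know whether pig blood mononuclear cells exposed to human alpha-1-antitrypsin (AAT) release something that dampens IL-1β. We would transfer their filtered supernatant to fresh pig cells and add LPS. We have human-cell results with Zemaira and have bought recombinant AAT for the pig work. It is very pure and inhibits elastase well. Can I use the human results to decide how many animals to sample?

Measure the recombinant protein's free thiols before you settle on any animal number. With human cells, filtrate activity follows the free thiol at Cys232. Zemaira has plenty because its purification includes a reducing step. Thiol-poor material, which includes Prolastin and can include recombinant AAT, should be expected to give roughly no suppression. Purity and elastase inhibition cannot tell you which kind you have, so you could mistake an inactive reagent for a species difference. Recommendations from ATP-triggered assays would also mislead you, as those favour oxidized AAT.

1. Ask the supplier whether a reductant was used in purification.
2. Exchange your protein and a known active Zemaira lot into the same buffer, then assay thiols fluorimetrically. Subtract the blank and divide by protein molarity, taking 4 mg/ml as 77 µM. Compare the two directly, since no pass mark is validated.
3. Expose pig cells to each at 4 mg/ml for 30 minutes in serum-free medium. Pass the supernatants through 3 kDa filters and read their thiols immediately.
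4. Prepare control filtrates from untreated cells, cells given oxidized AAT, and AAT without cells. None should suppress release. If the last does, suspect carryover from the product.
5. Give fresh cells each filtrate plus 1 µg/ml LPS for six hours, testing every condition within each animal. Measure secreted IL-1β with a porcine assay.
6. Run human cells with Zemaira alongside to confirm that the procedure is working.
7. Base animal numbers on this pig pilot, using the lot you intend to keep. If only Zemaira works, adopt it and retain the recombinant protein as a comparator.

The human evidence is limited, the mediator is unknown, and pigs may respond differently. To probe causality, try reducing an inactive preparation, removing the reductant thoroughly, and checking whether activity appears.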